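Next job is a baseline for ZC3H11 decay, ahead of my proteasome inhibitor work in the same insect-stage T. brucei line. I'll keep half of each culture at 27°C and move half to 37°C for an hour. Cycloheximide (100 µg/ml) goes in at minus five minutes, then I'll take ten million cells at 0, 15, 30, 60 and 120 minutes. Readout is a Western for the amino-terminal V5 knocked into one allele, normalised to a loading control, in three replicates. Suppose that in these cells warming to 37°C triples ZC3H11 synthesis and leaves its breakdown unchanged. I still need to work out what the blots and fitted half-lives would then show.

Once cycloheximide stops synthesis, the starting band reflects what has accumulated, and its subsequent fractional loss reflects breakdown alone. Tripling synthesis raises the eventual steady state threefold, but the approach depends on the half-life. After an hour, the warm-to-cool ratio is three minus twice the fraction of protein that survives an hour. Illustrative half-lives of 15, 30 and 60 minutes therefore give ratios of about 2.9, 2.5 and 2.0. The five-minute pretreatment removes the same fraction from both samples and leaves the slopes unaffected.

The amino-terminal V5 tag could alter turnover, for example by changing an amino-terminal degradation signal. That would affect how closely the absolute half-life matches the native protein's. However, the same tagged protein is measured at both temperatures and in the later inhibitor work. The tag would need a temperature-dependent effect to create a difference, and breakdown in these cells is stipulated to be unchanged.

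Detection is a more practical limit. ZC3H11 is scarce at 27°C, so that series will approach background one to one and a half half-lives sooner. Fitting background as signal would flatten its curve, but this is avoided by using only bands within the linear range and including any phosphorylated, slower-migrating forms in the measurement.

The blots should thus show a time-zero signal roughly two to three times stronger at 37°C, assuming a half-life of an hour or less, and that signal should remain visible further into the chase. After correction for loading, the semilog plots should be parallel, and after normalisation to their own time-zero values, they should overlap. The fitted half-lives will be the same within error. The longer visibility at 37°C simply reflects more starting protein, and the experiment provides a suitable baseline for the inhibitor work.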